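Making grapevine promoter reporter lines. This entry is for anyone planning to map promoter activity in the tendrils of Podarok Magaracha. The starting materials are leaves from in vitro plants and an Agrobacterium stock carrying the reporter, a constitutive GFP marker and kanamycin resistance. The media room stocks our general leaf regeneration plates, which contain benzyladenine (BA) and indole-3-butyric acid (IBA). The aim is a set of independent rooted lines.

1. Pour your own plates, with indole-3-acetic acid (IAA) replacing IBA. The stock plates regenerate untransformed leaves well, but inoculated leaves of this cultivar under kanamycin form GFP-positive callus on them and yield no transgenic plants. Supplementing the IBA does not help, whereas IAA gives occasional transgenic shoots.

2. Use modified Murashige and Skoog medium with 2.5 mg/L BA and 0.4 mg/L IAA. These amounts may not be the best possible, but they work. Measure the IAA carefully, as its useful range seems narrow.

3. Prepare hundreds of explants, because a fluorescent shoot arises on a few percent at most.

4. Keep the same hormones from preculture through shoot formation, which is a simple, workable routine.

5. After co-cultivation, add 50 mg/L kanamycin to select transformed cells and 150 mg/L timentin to suppress the bacteria.

6. Leave fluorescent shoots on the explant and elongate them in darkness before rooting.

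7. Log shoots and confirmed plants in separate columns, since most shoots never elongate. Assign line numbers only to confirmed plants.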